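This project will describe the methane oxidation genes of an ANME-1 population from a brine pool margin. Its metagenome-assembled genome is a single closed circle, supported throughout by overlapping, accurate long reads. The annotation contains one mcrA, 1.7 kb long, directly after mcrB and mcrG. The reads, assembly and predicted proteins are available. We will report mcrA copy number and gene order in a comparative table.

Take the copy number and gene order directly from the closed chromosome, recording the coordinates, strand and length of each mcr gene.

Such a count can mislead in fragmented ANME-1 assemblies. There, a lone mcrA of about 1.4 kb may be a truncated second copy between XerC/XerD-type integrases, while the operon copy remains as an unannotated fragment where a contig stops after mcrG. Our chromosome has no such break, and its mcrA is full length and in the operon. There is no contig tail to recover, so the ordinary workflow applies.

1. Run the routine homology search of the chromosome with reference McrA, McrB and McrG sequences, as for every gene family in the table. Reconcile the hits with the annotation, including any features labeled as pseudogenes.

2. Align the three predicted proteins to full-length ANME-1 references. Confirm that each covers the expected length and has a sensible start site.

3. Calculate the intergenic distances and check that the genes share a strand. Describe closely spaced genes in the same orientation as a predicted operon, since we have not measured transcription.

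4. Take read depth across the locus from the existing assembly quality checks, and report it alongside the chromosome median.

5. Place McrA in a tree with reference sequences and compare its affiliation with the genome's taxonomic assignment.

6. Draw the locus to scale, and deposit the sequence and annotation with the software and database versions used.

Provided these routine checks agree with the annotation, the table will list one full-length mcrA in a predicted mcrBGA operon. No junction PCR or additional sequencing is planned. Only some ANME-1 are known to have the shorter copy, so its absence needs no special explanation. The conclusion will apply to the population this genome represents.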